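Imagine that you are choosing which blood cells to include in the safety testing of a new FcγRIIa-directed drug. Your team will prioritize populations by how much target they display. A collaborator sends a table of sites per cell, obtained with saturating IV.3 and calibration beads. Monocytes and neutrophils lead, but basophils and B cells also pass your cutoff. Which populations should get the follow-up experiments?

These numbers arise by converting bound antibody into sites, whichever receptor holds it. At saturation, IV.3 also occupies FcγRIIb, so B cells can appear to carry your target and basophils can look much richer in it. Before choosing, request new counts with every tube pretreated with unlabeled aglycosylated 2B6, at 10 µg/mL for about 15 minutes on ice and left in during staining. Laboratories disagree about this effect, so ask for unblocked tubes too. Check that blocking nearly erases the B cell signal and preserves the monocyte signal, then rank the blocked values.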